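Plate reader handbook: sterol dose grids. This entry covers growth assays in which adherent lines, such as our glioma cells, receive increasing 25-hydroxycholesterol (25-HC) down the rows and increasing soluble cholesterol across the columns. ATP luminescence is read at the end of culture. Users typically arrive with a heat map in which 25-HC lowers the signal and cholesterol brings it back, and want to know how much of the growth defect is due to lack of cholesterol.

1. Seed a sister plate for RNA, covering vehicle, an inhibitory 25-HC dose, a rescuing cholesterol dose and their combination. Cholesterol can release SREBP-2 targets from repression by 25-HC, so even a smooth, dose-dependent rescue may just show inhibition being removed.

2. Run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7. Never omit the combination, because only that sample reveals whether repression outlasts rescue.

3. Compute 2^(−ΔCt), where ΔCt is target minus reference Ct. Divide by vehicle from the same run to remove baseline differences between cultures.

4. Read growth against expression. Recovered growth with repressed genes suggests a true bypass. When both recover, record only that cholesterol antagonised 25-HC. Do not assign a share of the defect to shortage or rule out intermediates, because supply, restarted synthesis and inhibitor neutralisation look alike.

5. Follow up ambiguous grids with a statin, with and without mevalonate, and a cholesterol assay. These test pathway dependence and depletion separately.

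6. Recheck each new line, formulation and incubation time. The reversal is known from activated T cells, and its cause and generality are unsettled.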